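A single sugar chain beside the receptor-binding site of HIV's envelope protein can keep an antibody off. Cells displaying plenty of the protein then stain weakly, and a good vaccine candidate seems poorly expressed.

Biotin tethered to a gold nanoparticle can likewise catch little streptavidin, normally an avid partner, when the surrounding polymer is as long as the tether. It is probably submerged in the coat. In each case the target is present but hard to reach.

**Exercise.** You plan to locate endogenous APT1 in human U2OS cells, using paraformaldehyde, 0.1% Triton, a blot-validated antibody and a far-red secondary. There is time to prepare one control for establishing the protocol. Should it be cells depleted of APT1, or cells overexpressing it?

**Solution.** This assay also needs an exposed site, and will underreport if anything shields it. APT1's epitope corresponds to the biotin, and its fixed surroundings probably act like the polymer or sugar. Overexpressed APT1 can stain even when the endogenous protein doesn't, so that control could persuade you to accept background as signal.

Choose depletion. You can't shorten a cell's contents as you can a polymer, but denaturing them can expose APT1, mainly in mitochondria. In place of Triton, give 30 minutes of 5% SDS in Tris-EDTA, pH 9.0, then five minutes at 95°C, and wash thoroughly. Ignore the Golgi and plasma membrane pattern of fluorescent fusions, for which the tag appears responsible. Not every lab gets the same result, so test both treatments on normal and depleted cells, and use the one whose staining disappears on depletion.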